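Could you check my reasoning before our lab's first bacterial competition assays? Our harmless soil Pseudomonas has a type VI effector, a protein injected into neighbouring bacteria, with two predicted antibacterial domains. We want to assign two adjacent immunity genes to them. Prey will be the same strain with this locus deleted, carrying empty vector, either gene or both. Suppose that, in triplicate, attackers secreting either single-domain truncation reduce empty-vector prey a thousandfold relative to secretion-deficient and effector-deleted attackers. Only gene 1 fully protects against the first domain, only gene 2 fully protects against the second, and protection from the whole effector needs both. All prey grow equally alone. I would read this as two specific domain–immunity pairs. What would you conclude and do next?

The pattern looks like two specific pairs, but I want to see whether anything else that differs among these strains could produce it.

Could the prey carrying an immunity gene simply be fitter? They all grow equally alone, and the comparison is against empty vector. More decisively, a general advantage should help against both domains, whereas each gene protects against just one. Poor expression of one gene doesn't explain it either, because each construct that fails against one domain gives full protection against the other.

What about the attackers? Truncation might disturb folding or secretion, but each truncated protein supports a thousandfold reduction, so both evidently arrive in working form. Other type VI toxins could contribute in principle, yet the prey are the same strain and retain their other immunity genes. Deleting the effector might also cripple the secretion apparatus, making that control less informative than it seems. Even so, an unrelated toxin would not switch its required immunity gene according to which domain remains.

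I also wonder whether cutting the protein creates activities that the intact effector lacks. The whole effector answers that: neither gene alone is enough, so both activities appear to operate in the native protein. Protection by both together leaves no sign of a third activity under these conditions.

Plasmid expression may exceed native levels, which could let a weak, promiscuous interaction look protective. That would tend to blur specificity, though, and here the separation is reciprocal and clean. What I cannot infer is whether each immunity protein binds its domain directly or counteracts the damage, but assigning the pairs doesn't require that claim.

I would therefore be confident, given these results, that gene 1 confers immunity to the first domain and gene 2 to the second, with both domains active in the full effector. The design needs no additions. I would run the assays as planned and, if they come out this way, write up the two functional domain–immunity pairs.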